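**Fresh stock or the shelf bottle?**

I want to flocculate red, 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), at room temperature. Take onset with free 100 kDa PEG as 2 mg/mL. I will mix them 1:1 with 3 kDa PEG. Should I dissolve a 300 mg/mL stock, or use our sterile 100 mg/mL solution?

**Best answer**

The shelf bottle looks sufficient only through a conversion devised for other materials, and conversions bring those materials' properties along. Earthworm testers know the problem: the moisture percentage that suits artificial soil leaves finer-pored natural soils too dry.

Your conversion assumes hard spheres, whereas your beads have a soft layer that short chains may penetrate. It underestimates the dose, and the bottle's maximum of 50 mg/mL after mixing would probably do nothing.

Dissolve the stronger stock. Although the data are few, 2–8 kDa PEG needs about 40–50 times the long-chain mass concentration here, so expect onset at 80–100 mg/mL. Try final concentrations of 0, 60, 80, 100, 125 and 150 mg/mL, and watch for a quickly forming red sediment.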